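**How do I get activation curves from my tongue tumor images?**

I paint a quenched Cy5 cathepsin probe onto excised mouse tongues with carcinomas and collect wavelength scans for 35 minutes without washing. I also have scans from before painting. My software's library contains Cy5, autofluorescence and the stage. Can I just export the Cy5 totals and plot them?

Unmix intact and activated probe as separate components first. Intact probe glows too, so your totals would include unreacted material, whose changing amount defeats baseline subtraction.

At the same settings, record probe on skin immediately after painting for the intact reference, and tumor at peak activation for the activated one. Subtract matching autofluorescence from each. Fit both alongside tissue and stage with nonnegative weights, then plot only the activated signal above its pre-probe value.

A spectral difference isn't established for every probe, so confirm that your two peak-normalized references differ more than repeat measurements do.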